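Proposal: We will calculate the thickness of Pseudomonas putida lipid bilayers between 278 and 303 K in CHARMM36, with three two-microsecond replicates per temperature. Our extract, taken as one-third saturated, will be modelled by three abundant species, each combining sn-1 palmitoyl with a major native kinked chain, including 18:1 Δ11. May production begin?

Review: Cold runs usually raise sampling concerns, but your long replicates should be ample for a fluid bilayer's thickness.

My concern is letting a shortlist speak for an entire mixture. Selection by abundance can overweight components that stack well and exclude rarer ones that probably frustrate stacking.

Your shortlist raises saturation from a third to a half and omits the minor chains, so you could overstate thickening on cooling. For P. putida this is only a suspicion, drawn from E. coli models on which labs' results are themselves mixed.

Because keeping just the dominant native chains can over-order cold bilayers, please run a pilot. Count all measured chains, and match the saturated, unsaturated and cyclopropanated fractions together with the headgroups, putting two kinked chains on one lipid if required. Build versions with Δ11 and with non-native Δ9, whose kink nearer mid-chain may restore the lost disorder. Compare both with your full composition across the range, and adopt one only if it reproduces the values and slopes of area, thickness and trans fraction.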